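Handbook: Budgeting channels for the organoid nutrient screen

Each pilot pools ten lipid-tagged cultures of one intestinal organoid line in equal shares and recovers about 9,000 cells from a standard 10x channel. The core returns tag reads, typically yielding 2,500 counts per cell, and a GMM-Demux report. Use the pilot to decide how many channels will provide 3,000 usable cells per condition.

1. **Reassign cells with demux_tags or deMULTIplex2 before budgeting.** At this depth, GMM-Demux can reject singlets as doublets, making us buy unnecessary channels.

2. **Predict detectable doublets independently.** Use D × (1 − Σp²), with D at 0.8% per 1,000 recovered cells and p each culture's share. Expect about 6.5%.

3. **Test depth directly, since the evidence is limited.** Draw 0.1%, 1%, 5% and 50% of tag reads in triplicate. Compare both callers on fixed barcodes, including at full depth. A climb past expectation indicates overcalling. Genotypes cannot help within one line.

4. **Check for scarce doublets and excess unassigned cells.** Both distort yield. Doublets can slip through hashSolo or relaxed hashedDrops, whereas default hashedDrops can withhold good cells.

5. **Divide 3,000 by the smallest validated singlet count among conditions, and round up.** This gives enough channels for the scarcest condition.

6. **Budget roughly 100 to a few hundred tag counts per cell.** More mainly helps noisy libraries. Repeat step 3 after any top-up, because calls can deteriorate.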